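Genotyping software exists to find the DNA sites at which individuals differ. Most sites in a plant family do not vary, so a program that occasionally sees two alleles where there is one, probably by ignoring base quality, invents many variants. Any test applied to abundant negatives can manufacture positives in this way.

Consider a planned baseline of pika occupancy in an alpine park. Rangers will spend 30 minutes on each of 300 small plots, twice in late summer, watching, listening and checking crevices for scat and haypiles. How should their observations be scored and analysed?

This survey also repeats an imperfect test until rare mistakes add up. Vacant plots are its invariant sites, and misjudged pellets or mislocated calls are its invented alleles. Taken at face value, they will set the baseline too high.

Inheritance rules expose genotyping errors, but a survey needs another reference, namely observations that leave no doubt. Rangers should record signs separately and label each find. Confident sightings and fresh scat held together by mucus are unambiguous. Calls, although direct evidence of an animal, are ambiguous, as are haypiles or other fresh scat found alone. The model then assigns each sign both a true and a false detection probability, made estimable by treating plots with unambiguous evidence as certainly occupied.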